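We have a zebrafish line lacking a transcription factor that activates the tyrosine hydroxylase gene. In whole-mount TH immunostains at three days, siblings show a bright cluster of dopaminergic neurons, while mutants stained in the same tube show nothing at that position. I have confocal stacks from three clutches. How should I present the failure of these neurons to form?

Your mutation may leave the neurons in place with too little TH to see. Bright siblings only prove that normal amounts are detectable. Compare retrieval and permeabilization conditions on mutant larvae, including no-primary controls, and judge them on dopaminergic neurons that persist at another site or age. Apply the most sensitive specific protocol to both genotypes, then recount, reporting number separately from brightness. Also look for the cluster with a marker independent of the deleted factor. Until then, write "no TH-positive cells were detected in this cluster under these conditions."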